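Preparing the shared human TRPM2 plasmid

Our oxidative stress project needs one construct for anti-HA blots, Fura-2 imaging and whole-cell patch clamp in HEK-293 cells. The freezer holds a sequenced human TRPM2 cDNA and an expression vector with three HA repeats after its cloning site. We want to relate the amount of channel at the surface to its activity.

1. Design the protein to end after one HA copy. Reading through all three leaves almost no H2O2 response and greatly weakened ADP-ribose currents, probably by disturbing the NUDT9H gating domain. Trimming to one largely restores both.
2. Replace the native stop with a unique restriction site that joins the last channel codon in frame to the first repeat, so that the epitope is translated.
3. Insert a stop immediately after that repeat by mutagenesis, and sequence the region. This is the decisive step because it leaves the other repeats untranslated.
4. Image tagged, untagged and mock-transfected cells during exposure to 10 mM H2O2. Biotinylation cannot replace this test, since even the impaired triple-tagged channel reaches the surface.
5. Patch all three groups with 0.2 and 0.6 mM ADP-ribose at equal pipette calcium, and divide peak current by capacitance. Complete equivalence to wild type has not been established.
6. Verify that the single epitope is detectable after biotinylation, as this has been shown only for the triple tag. For faint bands, load more protein or optimize the blot, because extra repeats risk the defect.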